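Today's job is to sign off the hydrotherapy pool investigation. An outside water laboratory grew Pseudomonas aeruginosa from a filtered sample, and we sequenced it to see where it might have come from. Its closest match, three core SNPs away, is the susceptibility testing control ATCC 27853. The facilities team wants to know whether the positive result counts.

It counts provisionally. Control strains can have free-living descendants with indistinguishable core genomes, as Salmonella ATCC 14028 does, so three SNPs cannot prove a bench accident. I do not know whether this Pseudomonas strain circulates, and will look for verified recoveries by laboratories that never use it.

I need the testing laboratory's control records and an independent culture of fresh water. I will also inspect accessory DNA: engineered markers would indicate laboratory origin, new natural plasmids or prophages would favour time outside, and their absence would decide nothing. Meanwhile, the source stays unresolved.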